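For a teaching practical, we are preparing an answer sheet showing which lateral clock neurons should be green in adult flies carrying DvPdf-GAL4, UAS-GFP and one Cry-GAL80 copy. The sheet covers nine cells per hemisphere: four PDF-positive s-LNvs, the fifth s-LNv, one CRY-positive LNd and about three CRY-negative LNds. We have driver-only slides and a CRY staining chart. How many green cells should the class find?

GFP reports unbound GAL4, so a cell darkens only when its GAL80 suffices for its GAL4. Containing CRY does not guarantee that, and subtracting all six CRY-positive cells overestimates repression. Here only the fifth s-LNv and CRY-positive LNd darken. The PDF-positive s-LNvs escape, probably through excess GAL4, and the CRY-negative LNds apparently stay green. Expect about 9 − 2 = 7 cells.

This pattern is qualitative and specific to the pairing. Confirm it beside siblings lacking GAL80, co-staining for PDF and PER and scoring projections as well as cell bodies.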